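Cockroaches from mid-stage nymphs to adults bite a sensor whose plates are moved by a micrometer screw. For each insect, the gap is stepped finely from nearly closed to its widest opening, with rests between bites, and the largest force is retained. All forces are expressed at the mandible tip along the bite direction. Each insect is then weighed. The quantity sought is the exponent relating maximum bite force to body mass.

Write an insect's peak force as P = k·m^b, where m is mass. At opening angle θ, it produces F = P·f(θ, m), with f equal to one at its optimum and smaller elsewhere. Taking logarithms shows that

fitted slope = b + slope of log f against log m.

The last term matters when the apparatus holds different sizes at different distances from their optima, as a fixed gap can. Since the optimum itself may move with size, that case calls for estimating it class by class, and a common curve can even give the term the wrong sign.

Here, however, the retained value is the largest across each insect's whole opening range. To within the fine step size,

max F = P × max f = P.

Thus log f is effectively zero for every retained value, and the extra term vanishes whether or not nymphs and adults peak at the same angle. No angle correction is required. Regress the logarithm of the retained force on log mass, using each cockroach once, and give the slope and its confidence interval as the estimate of b.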